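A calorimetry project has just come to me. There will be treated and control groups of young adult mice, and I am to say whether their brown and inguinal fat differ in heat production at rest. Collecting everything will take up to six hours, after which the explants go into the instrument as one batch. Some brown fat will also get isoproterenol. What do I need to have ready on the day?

Above all, I need somewhere warm for the tissue to wait. My reflex would be to fetch ice, but six hours in iced DMEM lowers resting heat in both of these mouse depots. Ordering BIOPS would not help me, since brown fat chilled that long in it gives only about half its fresh output. Nor could I count on isoproterenol to warn me. Brown fat with a sunken baseline still responds strongly, and the smaller denominator flatters the fold change.

DMEM at 37 °C largely preserves both baselines and the brown fat response, so I need the high-glucose version with GlutaMAX, HEPES and 1% BSA, warmed beforehand. I also need a balance within reach, so that I can immerse pieces as I cut them, at about 4–22 mg for brown and 40–175 mg for inguinal.

Everything will go in together in DMEM, alongside medium-only blanks, for 30 minutes of equilibration and 15 of stabilization. I will compare blank-subtracted heat per gram within depots. Today I will reserve a 37 °C incubator and book loading for no later than six hours after the first cut.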